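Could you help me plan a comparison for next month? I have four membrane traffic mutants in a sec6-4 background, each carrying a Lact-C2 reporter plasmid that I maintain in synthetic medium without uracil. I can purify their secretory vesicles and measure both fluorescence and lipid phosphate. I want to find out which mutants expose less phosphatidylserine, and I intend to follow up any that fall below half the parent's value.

That cutoff could reject even a mutant with no exposed phosphatidylserine. In synthetic medium, background alone may supply some two-thirds of the parental reading, although that figure needs confirming in your hands.

Add sec6-4 cho1Δ carrying your reporter to every round, since it cannot make the lipid. Give all six strains the same medium, including 1 mM ethanolamine. A background taken from rich medium could be far too low. Using fluorescence per phospholipid, score each mutant as (mutant − cho1Δ) / (parent − cho1Δ). Apply your cutoff to that score, provided the two controls separate clearly.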